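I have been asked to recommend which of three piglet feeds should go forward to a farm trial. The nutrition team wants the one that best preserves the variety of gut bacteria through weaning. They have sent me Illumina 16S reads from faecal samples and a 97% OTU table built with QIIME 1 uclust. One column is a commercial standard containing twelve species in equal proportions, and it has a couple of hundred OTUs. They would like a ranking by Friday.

My ranking rests on richness, so those extra OTUs matter. I could trim until the standard shows twelve, but its members are all plentiful, and I might delete the scarce gut taxa that distinguish the feeds. I'll start by discarding singletons, doubletons and OTUs under 0.005% of total reads, then see what neighbouring thresholds cost the piglet samples, with feed labels hidden. Should the standard stay several times too rich, I'll examine its extras for chimeras and contaminants and rebuild everything with UPARSE, which usually creates far fewer false OTUs than uclust. Then I can rank.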